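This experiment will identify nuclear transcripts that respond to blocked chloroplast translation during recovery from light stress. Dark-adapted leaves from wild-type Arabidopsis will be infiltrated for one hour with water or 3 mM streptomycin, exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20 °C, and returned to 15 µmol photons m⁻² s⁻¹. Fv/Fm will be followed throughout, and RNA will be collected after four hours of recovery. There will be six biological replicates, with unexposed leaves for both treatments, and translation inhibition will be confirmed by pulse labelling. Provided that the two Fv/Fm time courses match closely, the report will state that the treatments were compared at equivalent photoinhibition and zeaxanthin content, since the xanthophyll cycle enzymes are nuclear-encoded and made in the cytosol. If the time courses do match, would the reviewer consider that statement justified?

Fv/Fm reports the maximum efficiency of photosystem II, and it falls both when reaction centres are damaged and when sustained quenching, partly associated with zeaxanthin, diverts excitation as heat. Different mixtures of the two can give the same value. A close match would also be somewhat surprising, because blocking chloroplast translation prevents replacement of the D1 protein and should slow recovery. Failed drug uptake could explain a match, but pulse labelling tests for that. Infiltration effects are covered by the water and unexposed controls, and six replicates should expose any large difference. Matching curves would therefore reasonably support similar photoinhibition, as defined by Fv/Fm.

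The zeaxanthin claim rests on a different argument. Nuclear encoding means that streptomycin should not directly stop synthesis of the xanthophyll cycle enzymes, but both work inside the chloroplast, where their activity depends on local conditions. Violaxanthin de-epoxidase needs an acidic lumen and ascorbate. Zeaxanthin epoxidase needs reducing power and can be downregulated under light stress. An organelle unable to make its own proteins could alter these conditions without any change in cytosolic translation.

Would a pigment difference necessarily show in the fluorescence? It need not, since zeaxanthin can remain in the membrane while causing little quenching once the proton gradient has relaxed. Recovery in dim light is when it is normally converted back to violaxanthin, so slower epoxidation could leave treated leaves with more at four hours despite similar curves. Because zeaxanthin protects membrane lipids from oxidation, and oxidation products signal to the nucleus, some transcript differences could then arise through the pigment. They would still be consequences of the treatment, but the report would have wrongly excluded one route to them.

Whether the pools actually differ is uncertain, but this design clearly cannot establish that they are equal. The reviewer would not accept the statement as written. It should claim only comparable Fv/Fm, unless xanthophylls are measured by HPLC in parallel leaves at the end of the exposure and at RNA collection.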